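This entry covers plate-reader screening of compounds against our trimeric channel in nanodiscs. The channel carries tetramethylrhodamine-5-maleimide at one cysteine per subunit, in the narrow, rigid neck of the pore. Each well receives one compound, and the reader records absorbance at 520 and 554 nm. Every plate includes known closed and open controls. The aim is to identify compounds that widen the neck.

1. Use A520/A554 only to match wells to control states. Short-tethered dyes need room to stack, so widening may strengthen their dimer band, although evidence is limited.
2. Plate each compound with sparsely and heavily labeled channel (0.05 and 0.6 dye per subunit), to isolate effects of neighboring dyes.
3. Read anisotropy, (Iparallel − G·Iperpendicular)/(Iparallel + 2G·Iperpendicular), using the reader's calibrated G factor. Separation weakens dye-to-dye energy transfer and raises this value.
4. Score widening when only the heavy sample rises. Confirm that lifetimes match across samples, because quenching can mimic a hit.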